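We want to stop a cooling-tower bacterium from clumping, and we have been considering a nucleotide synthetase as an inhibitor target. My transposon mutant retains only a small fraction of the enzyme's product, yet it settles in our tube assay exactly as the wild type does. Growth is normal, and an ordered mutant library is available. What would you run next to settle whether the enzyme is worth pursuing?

Most people would first repeat the settling assay, then abandon the enzyme. Repetition only retests the same copy, while a paralog making little product may drive clumping. Acinetobacter baumannii splits its roles this way, with PPK1B loss depleting polyphosphate and PPK1A loss weakening biofilm. Find your synthetase's relatives by protein similarity, pull each mutant from the library, and measure settling whatever its product level. Complement any hit, or combine mutations if there is none. Not every lab sees such a split, so test for it before accepting or rejecting the family.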